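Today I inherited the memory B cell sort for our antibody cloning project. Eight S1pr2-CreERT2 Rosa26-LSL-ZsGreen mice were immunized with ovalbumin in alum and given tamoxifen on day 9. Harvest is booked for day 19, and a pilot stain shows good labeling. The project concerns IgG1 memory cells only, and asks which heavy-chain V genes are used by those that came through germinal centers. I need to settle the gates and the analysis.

My first thought is to ask when green fluorescence would mislead me. S1pr2-CreERT2 marks some activated B cells that turn into memory without a germinal center (GC) stage, and postponing tamoxifen does not avoid them. If I needed the whole GC-derived memory pool, perhaps half of my green cells would be the wrong kind, and I would need a division reporter to separate them.

But this project is about IgG1 cells. After protein in alum, the labeled GC-independent cells are almost all unswitched, so they fall outside the population I was asked to study. Losing unswitched GC-derived cells costs me nothing either. The existing mice and an ordinary switched-memory sort will do.

1. I will harvest the draining nodes on day 19 as booked, keeping the animals separate.
2. I will stain for B220, CD38, GL7, CD95, IgM, IgD, and IgG1. The viability dye and antibodies to CD4, CD8, NK1.1, and F4/80 will go in the near-infrared channel.
3. After setting compensation with single-color controls, I will gate live, dump-negative singlets, then B220⁺ cells, then CD38⁺ GL7⁻ cells.
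4. From that gate, I will sort single ZsGreen⁺ IgM⁻ IgD⁻ IgG1⁺ cells into plates and save the index data.
5. I will amplify the antibody genes, confirm isotype from the constant region, assign germline V genes, and group related cells into clones.
6. I will report V gene usage for each mouse, both by cell and by clone, so that one expanded family cannot dominate unnoticed.

Groups have not all had the same results with this driver, so I will check that my sequences carry the somatic mutations expected of a largely GC-derived population. That requires no extra experiment. My write-up will state that the findings concern labeled IgG1 memory, which is exactly what the project asks about.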